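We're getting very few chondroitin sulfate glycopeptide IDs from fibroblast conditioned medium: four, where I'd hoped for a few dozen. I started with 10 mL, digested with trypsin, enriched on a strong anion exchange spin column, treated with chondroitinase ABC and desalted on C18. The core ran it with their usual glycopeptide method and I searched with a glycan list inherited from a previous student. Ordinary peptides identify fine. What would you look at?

I'd check the glycan list first. Chondroitinase ABC leaves a six-sugar linker remnant with an unsaturated end, which standard lists usually lack. Search for 993.281 Da on serine, plus versions with one or two sulfates (79.957 each), phosphate (79.966) and sialic acid (291.095). Allow two missed cleavages and semitryptic peptides.

To locate the problem quickly, extract m/z 362.108, the diagnostic fragment, from your MS/MS data. Many spectra containing it point to the search. Very few point to acquisition or prep.

Next, ask the core for their settings, because a method tuned for N-glycans may select or fragment these poorly. Request stepped HCD around 20, 30 and 40%, with MS/MS starting below m/z 200.

If the signal is still missing, run about 5 µg of decorin through the whole prep. Failure there suggests enrichment or digestion. Wash the exchanger with about 0.2 M NaCl, elute in steps up to 1.6 M, and remove the salt before chondroitinase, since it inhibits the enzyme. Digest at pH 8 and 37 °C for at least three hours. A rise in absorbance at 232 nm with chondroitin sulfate confirms activity.

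If decorin works, you probably need more material. Concentrate 50 to 100 mL of serum-free medium, conditioned for 24 to 48 hours, since serum contributes competing bovine bikunin.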